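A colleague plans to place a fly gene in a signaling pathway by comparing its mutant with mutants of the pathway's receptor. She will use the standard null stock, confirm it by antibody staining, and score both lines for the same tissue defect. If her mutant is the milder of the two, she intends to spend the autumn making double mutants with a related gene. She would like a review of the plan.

Before she makes any double mutant, she should blot the standard stock for protein, using the tissue and stage she will score. Wild type belongs on the same gel, as does a confirmed protein null, if available, to expose nonspecific bands.

Her staining cannot do this job. The accepted draper null, drpr^Δ5, stains negative, yet its adult heads give Western bands matching two short Draper isoforms. The frameshift allele drpr^CR1 also stains negative while keeping short isoforms. Whether such leftovers soften a phenotype is unproven, and her gene may behave differently, but her redundancy argument assumes that its product is entirely gone.

She should also cross the allele to a deficiency covering the gene and score those flies beside homozygotes and wild type. A stronger defect over the deficiency suggests remaining activity, although an equal one does not exclude it.

I would approve the double mutants if the blot is clean and the defect holds steady. If it worsens, she should first delete the coding region, confirm protein loss and score that line.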